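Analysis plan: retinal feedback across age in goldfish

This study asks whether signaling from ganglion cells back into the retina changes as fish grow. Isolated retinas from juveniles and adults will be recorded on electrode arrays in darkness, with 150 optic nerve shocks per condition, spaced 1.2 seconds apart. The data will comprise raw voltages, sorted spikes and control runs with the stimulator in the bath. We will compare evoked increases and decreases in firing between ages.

The obvious measure would be the fraction of cells excited without an antidromic spike, read as an index of coupling. We will not interpret it that way, even if bath runs are negative, because nerve stimulation may itself alter excitability. An age difference in excitability could then pass for a difference in wiring.

For units above 1 Hz, rates in bins bounded by 0, 10, 20, 40, 80, 160, 320 and 640 ms will be tested against the 320 ms baseline, using trial bootstraps and Bonferroni correction. Raw voltages will confirm antidromic timing.

Excitation and suppression will each be retested in the same units under 100 µM meclofenamic acid and, separately, 100 µM picrotoxin with 1 µM strychnine. Our primary feedback measure will be suppression abolished by both treatments.

We expect excitation to survive gap-junction blockade, with lost suppression verifying drug action. This expectation has only narrow support, from salamander, and will be checked at both ages. Surviving excitation will be reported as possibly intrinsic, with partial blockade, excitatory transmission and efferent input unresolved.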